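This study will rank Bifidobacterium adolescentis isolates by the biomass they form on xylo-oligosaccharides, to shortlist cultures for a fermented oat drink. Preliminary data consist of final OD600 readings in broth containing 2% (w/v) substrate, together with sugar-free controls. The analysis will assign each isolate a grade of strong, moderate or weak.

Grading will follow a concentration series, because yield can decline with added oligosaccharide and 2% may understate it by nearly half. Whether this happens on xylo-oligosaccharides needs checking. We will test 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% in biological triplicate for about 72 hours, with inoculum and medium strength fixed. Grades will rest on peak blank-corrected final OD, confirmed independently and reported with its concentration and the shortfall, 1 − (OD at 2% / peak OD). A low plateau alone will not be attributed to acidification.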